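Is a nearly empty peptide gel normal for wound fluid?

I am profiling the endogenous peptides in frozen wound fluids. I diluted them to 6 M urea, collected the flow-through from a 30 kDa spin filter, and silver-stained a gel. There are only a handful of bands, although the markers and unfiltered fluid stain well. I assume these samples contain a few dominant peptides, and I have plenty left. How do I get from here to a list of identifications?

Go back to the stored fluid before accepting that assumption. Filtration in urea alone understates peptide richness, and adding RapiGest or trifluoroacetic acid (TFA) beforehand gives more bands and more identifications. The additives probably lessen binding to retained proteins or the membrane, though that is unproven. Submitting your present filtrates would carry the loss into your list.

1. Take three 100 µL portions of one fluid, as smaller inputs give fewer identifications. For dressing extracts, use 280 µg of protein in 100 µL.
2. Add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, to each. Make one mixture 0.05% in RapiGest and another 0.1% in TFA, and give the third no additive. This is the step that matters most.
3. Leave them for 30 minutes at room temperature.
4. Rinse 30 kDa regenerated cellulose filters with buffer, load them, and spin for 30 minutes at 14,000 g, or 10,000 g for dressing extracts.
5. Wash each filter with 100 µL of its extraction buffer and combine its two filtrates.
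6. Run about 22 µL on a 10–20% Tricine gel beside 1 µL of unfiltered fluid, and silver-stain it.
7. Acidify 80 µL with 5 µL of 10% formic acid, desalt on StageTips, and run LC-MS/MS without digestion.
8. Search with nonspecific cleavage at a 1% false discovery rate, allowing methionine oxidation and deamidation.

If either additive fills out the lane, your original extraction was limiting. Pick the buffer by unique peptide count, because similar protein counts can mask quite different peptide yields. Meanwhile, describe your bands only as what urea recovered.

Also split one preparation across two filters. Matching gel lanes can share little more than half their identifications, so replicate preparations and injections before calling anything absent. The recipe has limited validation and its absolute recovery is unknown, which makes your own control worth running.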